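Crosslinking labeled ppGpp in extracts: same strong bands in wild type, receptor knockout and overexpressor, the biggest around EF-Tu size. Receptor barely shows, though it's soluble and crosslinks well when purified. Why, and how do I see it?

Abundant GTPases are most likely taking up your probe. EF-Tu binds ppGpp and probably far outnumbers even your overexpressed receptor, while endogenous nucleotides may compete for the receptor itself.

Desalt the extract, then titrate cold GDP or GTP at 0.1, 0.3 and 1 mM before adding probe. First check that the purified receptor still crosslinks at those levels. Run knockout and excess cold ppGpp lanes alongside, and keep incubations short and on ice to limit probe breakdown.

Also spike purified receptor into knockout extract. If its band disappears, suspect competition or degradation, which TLC of the probe will distinguish. If it shows well, your extracts need more active receptor.

Should the background persist, immunoprecipitate the receptor or pull it down by a tag after crosslinking, then run the gel.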